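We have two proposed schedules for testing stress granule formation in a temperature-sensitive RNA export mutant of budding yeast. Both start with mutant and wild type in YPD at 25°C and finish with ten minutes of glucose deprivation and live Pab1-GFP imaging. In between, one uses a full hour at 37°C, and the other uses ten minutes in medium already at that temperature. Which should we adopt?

Ask what each schedule does to the cells you will call normal. A condition that handicaps the control makes a true defect look smaller. In malaria parasites engineered to lose a transport protein when a drug is withdrawn, even cultures kept on the drug can transport badly, perhaps because expression is never fully restored. Comparing the two makes the protein look unimportant.

For you, the shared handicap would come from warming, and the cost would be overlooking the export factor's contribution.

Adopt the second schedule, since the hour at 37°C can inhibit granule formation even in wild type. Split each culture, leaving half at 25°C, and prewarm the starvation medium for the shifted half. Subtract fed controls, and look for a greater loss of induction on shifting in the mutant than in wild type. An allele that shows nothing can be retried for an hour at 33°C. If wild type itself gives few foci, make the hold briefer or cooler, and don't prolong the deprivation.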